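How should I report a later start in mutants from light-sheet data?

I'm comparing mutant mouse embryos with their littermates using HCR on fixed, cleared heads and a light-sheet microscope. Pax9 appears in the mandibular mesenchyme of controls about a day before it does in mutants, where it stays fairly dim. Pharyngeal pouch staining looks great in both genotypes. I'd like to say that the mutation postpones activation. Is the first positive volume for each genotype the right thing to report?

**Best answer:** Get those dates from fresh-frozen sections. Your cleared heads are still fixed whole mounts, which can miss weak facial expression, so reduced Pax9 could masquerade as postponed Pax9. Bright pouches cannot exclude that, nor can additional probe.

Cryosection unfixed, stage-matched heads of both genotypes through the mandible, fix the slides, and run HCR with no-probe controls and matching settings. Test the supposedly silent stages, then earlier ones until sections turn negative. Direct evidence covers just one other gene, so see whether your delay survives before reporting it.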